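Why doesn't longer cutting scramble a yeast genome further? When Cas9 attacks repeated sequences in diploid yeast for days, survivors carry about as many changes as after a few hours. Probably those that keep cutting die, leaving those that lost Cas9. A harmful treatment can remove its most thoroughly treated cells.

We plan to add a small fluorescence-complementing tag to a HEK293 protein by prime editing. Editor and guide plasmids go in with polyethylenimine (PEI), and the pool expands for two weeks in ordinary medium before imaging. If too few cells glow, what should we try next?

Here too, growth separates treatment from counting, favouring whichever cells escaped. Heavily transfected cells, like the yeast still cutting, probably die or lag, and they hold most of the edits. Expect the tagged fraction to fall after about 72 hours, even with a harmless tag.

1. Count at 72 hours, then every three days until stable.
2. Sort tagged and untagged cells, let them recover, mix 1:1 and follow for twelve days. A steady mixture beside a declining pool implicates delivery.
3. Try gentler reagents, judging by late yield.
4. If necessary, integrate a selectable editor, using the CAG promoter rather than CMV.
5. If editing stays low after a week of selection, check editor expression before replacing the guide.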